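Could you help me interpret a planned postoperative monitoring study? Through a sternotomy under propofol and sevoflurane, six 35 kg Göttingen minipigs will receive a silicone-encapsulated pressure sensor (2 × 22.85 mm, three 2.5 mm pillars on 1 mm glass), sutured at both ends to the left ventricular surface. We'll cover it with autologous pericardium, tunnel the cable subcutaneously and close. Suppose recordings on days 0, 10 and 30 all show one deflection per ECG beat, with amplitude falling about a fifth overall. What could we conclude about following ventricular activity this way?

A stiff sensor sutured at both ends could tether or rub the muscle beneath it. Epicardial shortening of roughly 10% across 23 mm gives about 2 mm of mismatch per beat, repeated some four million times in 30 days at 100 beats per minute. Some local fibrosis is therefore likely. However, the footprint is only about 0.5 cm² on a ventricular surface of roughly 100 cm², and the wall is close to a centimetre thick. Reducing overall contraction by a fifth would require extensive injury, such as a snared coronary branch. A superficial reaction under so narrow a strip is unlikely to do that or to abolish the local beat.

Mechanical coupling can change much more easily. Air and fluid clear over days, while adhesions and a capsule develop over weeks, altering how force reaches the pillars. If they are compressed by roughly 0.5 mm per beat, losing just 0.1 mm would explain the whole decline. Day 0 also reflects anaesthesia and recent surgery, which can shift loading and contraction by a similar proportion. These effects matter for interpreting amplitude, but with about 80% of the signal remaining, they are far from preventing beat detection.

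Electrical pickup could also produce one deflection per beat, although intact silicone insulation makes this less likely. The recordings themselves can distinguish it, because pickup would coincide with the QRS complex, whereas a mechanical wave should follow by tens of milliseconds and extend through much of systole.

The result would support the conclusion that the sensor can follow ventricular mechanical activity beat by beat, giving rate and timing at the sampled times through 30 days. The modest decline is compatible with healing and altered coupling, and does not by itself indicate weakening muscle or a failing device. Measuring contractility or chamber pressure would require separate comparison with echocardiography or a pressure catheter.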